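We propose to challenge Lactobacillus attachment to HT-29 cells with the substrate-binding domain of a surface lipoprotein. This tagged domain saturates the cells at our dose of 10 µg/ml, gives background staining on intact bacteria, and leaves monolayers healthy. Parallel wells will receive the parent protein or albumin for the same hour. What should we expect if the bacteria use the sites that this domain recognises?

Cell damage is the usual objection, but the monolayers tolerate this dose. I also considered that a competitor taken from one binding partner can sometimes hold on to both, joining what it should separate. Full-length Lactobacillus adhesins can do this, tethering enough bacteria to raise adhesion tenfold or more. That requires a grip on the bacterium, however, and this domain stains bacteria only at background. It can occupy host sites without recruiting anything to them.

Expect adhesion to fall in the domain wells, perhaps only partly, since other adhesins may contribute. Divide bacteria per cell by the albumin value to obtain R, and report 100 × (1 − R) as percent inhibition. A fragment that binds only the host, run beside its parent protein, is the right competitor, and I recommend proceeding as written.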